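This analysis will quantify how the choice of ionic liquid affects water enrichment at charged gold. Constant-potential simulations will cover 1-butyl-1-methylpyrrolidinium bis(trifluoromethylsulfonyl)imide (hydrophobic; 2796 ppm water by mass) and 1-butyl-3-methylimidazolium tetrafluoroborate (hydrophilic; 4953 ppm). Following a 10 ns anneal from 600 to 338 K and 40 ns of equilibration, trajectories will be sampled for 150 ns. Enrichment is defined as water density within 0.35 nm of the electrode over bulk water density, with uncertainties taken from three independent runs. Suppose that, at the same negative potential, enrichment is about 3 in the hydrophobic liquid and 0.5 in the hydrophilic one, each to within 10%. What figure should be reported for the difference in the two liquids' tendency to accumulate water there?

I am looking at a count of water molecules in a thin slab, divided by the bulk density, so this is essentially a partition coefficient. With no surface preference it would be of order one, and with no difference between the liquids the two values would match. Excluded volume near the gold affects the absolute values, but the same metal and slab width make that largely common to both.

My first worry is the unequal water content, since a wetter liquid could saturate its surface sites and look less enriching. But the ion pairs weigh about 422 and 226 g/mol, so 2796 and 4953 ppm correspond to about 0.066 and 0.062 waters per ion pair. The loadings are matched to about 5% on that basis. Per volume, I estimate roughly 0.21 and 0.32 M, a difference that dividing by bulk density removes to first order.

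Could nonlinear adsorption still explain it? The interfacial concentrations would be roughly 0.6 and 0.16 M, or about 0.13 and 0.03 molecules per square nanometre, against around ten for a monolayer. Both are sparse, and the wetter liquid has less water at the surface, so saturation cannot plausibly produce this contrast.

I also wonder whether slow exchange could preserve the starting distribution. After annealing and equilibration, though, 150 ns at 338 K should allow water to travel many nanometres, and independent runs agreeing within 10% leave little room for a sampling error of this size.

I would report about sixfold greater enrichment in the hydrophobic liquid, or 6 ± 0.8 if the two 10% errors are independent. Alongside it I would give the values of 3 and 0.5, since one liquid accumulates water and the other is depleted of it. The figure applies to these two liquids at that potential and nearly equal water mole fraction.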